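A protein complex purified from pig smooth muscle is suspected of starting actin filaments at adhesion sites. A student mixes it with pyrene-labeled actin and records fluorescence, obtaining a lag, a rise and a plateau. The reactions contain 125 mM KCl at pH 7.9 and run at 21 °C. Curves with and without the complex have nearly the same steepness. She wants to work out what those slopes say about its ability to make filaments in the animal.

Begin with the signal. Pyrene fluorescence rises with polymer mass, so its slope is proportional to N(k₊C − k₋), where N is the concentration of growing ends, C is free monomer, and k₊ and k₋ are the rate constants for addition and loss.

Define R as the maximum slope with the complex divided by the maximum slope without it. At similar monomer levels and elongation rates, R approximates the ratio of filament ends. A value near one therefore suggests few extra ends in that particular buffer.

Now consider where extra ends come from. A complex that stabilizes short-lived actin nuclei needs both a supply of nuclei and a grip on them. Salt weakens an electrostatic grip as ionic strength, I = ½Σcz², increases, with c and z being each ion's concentration and charge. Warmth and lower pH favor assembly and plausibly increase the supply. Raising salt alone thus imposes the cell's handicap without its advantages, and R can fall to one for a functional complex. The procedure follows from this.

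1. Match all three variables at once. For this mammalian material, start at 37 °C, pH 7.0 and 100 mM KCl, with 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, giving I near 110 mM.
2. Titrate the buffer, preferably MOPS, while warm, and measure the cuvette temperature.
3. Test 1.5–2.5 µM actin alone, reducing it until the lag is measurable.
4. Determine R across low micromolar concentrations of complex.
5. Repeat at 25 mM KCl, pH 7.8 and 20 °C, where screening is weak. If both conditions give one, examine protein quality and autoinhibition.
6. If the warm reaction is stimulated, increase only KCl toward 150 mM.
7. Since slope also depends on elongation, count filaments by TIRF and assess capping with about 100 pM spectrin-actin seeds. Retest with profilin before extrapolating to muscle.

Support for this reasoning comes only from activated talin and vinculin, with the effects of temperature and pH unseparated. Steps 4 and 5 test whether it extends to this complex.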